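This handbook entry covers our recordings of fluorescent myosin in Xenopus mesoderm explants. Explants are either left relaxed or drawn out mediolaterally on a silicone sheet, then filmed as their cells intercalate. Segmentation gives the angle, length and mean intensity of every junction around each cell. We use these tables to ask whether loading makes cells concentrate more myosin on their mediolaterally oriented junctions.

1. Match stage, reporter dose and imaging, and compare mean junctional density, because brightness affects amplitude.
2. Plot cell elongation and cell and junction orientations. Loading can swing already bright junctions mediolaterally, improving a mediolateral score without adding myosin.
3. Fit I(θ) = m + a·cos2θ + b·sin2θ to each cell's junction intensities in each frame, measuring θ from the mediolateral axis.
4. **Calculate A = √(a² + b²) before any averaging.** This measures strength in whichever direction the cell points. Pooling coefficients first makes disordered cells cancel.
5. Test recruitment by comparing A and dA/dt, with confidence intervals across explants from separate embryos, since neighbouring cells are not independent.
6. Report alignment separately as |δ|, where δ = ½·atan2(b, a). A gain in A·cos2δ without a gain in A indicates turning.
7. Shuffle intensities within cells and refit for each condition, because noise alone produces some amplitude.

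Evidence on recruitment by stretch is mixed. Check whether junctions lengthening under load gain density faster than their counterparts in relaxed explants.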